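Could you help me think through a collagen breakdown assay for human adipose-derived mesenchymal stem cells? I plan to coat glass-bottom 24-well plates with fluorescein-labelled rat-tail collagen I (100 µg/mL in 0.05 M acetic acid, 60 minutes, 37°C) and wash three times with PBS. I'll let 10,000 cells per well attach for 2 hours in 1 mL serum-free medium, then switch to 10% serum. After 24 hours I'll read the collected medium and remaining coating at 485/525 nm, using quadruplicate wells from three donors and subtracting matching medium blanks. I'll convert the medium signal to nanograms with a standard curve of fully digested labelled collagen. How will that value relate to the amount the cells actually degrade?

I first ask what the blank leaves out. Medium alone corrects for serum and phenol red, but not for collagen leaving the glass unaided. Coating from acid gives a thin adsorbed layer, which serum proteins can displace over 24 hours at 37°C. Would that be enough to matter? Roughly, 10,000 spread cells cover 10 to 20% of a 1.9 cm² well, so a plausible 10% passive loss would rival complete clearance beneath them. Reading the remaining coating won't distinguish the two, since both deplete it.

Then I compare sample with standard. The standard is fully digested, whereas released collagen may be partly self-quenched, and material the cells internalise may never reach the medium. Both lower the reading, but I see no reason they would cancel passive release.

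So I expect the value to measure released label and probably overstate cell-driven degradation, by an amount that needs testing. I would subtract coated, cell-free wells given identical medium changes, and use a metalloproteinase inhibitor such as GM6001 to check that the excess is proteolytic. I would also digest the collected medium fully, match its pH and composition to the standards, and measure cell-associated label, without which the corrected value could underestimate degradation.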